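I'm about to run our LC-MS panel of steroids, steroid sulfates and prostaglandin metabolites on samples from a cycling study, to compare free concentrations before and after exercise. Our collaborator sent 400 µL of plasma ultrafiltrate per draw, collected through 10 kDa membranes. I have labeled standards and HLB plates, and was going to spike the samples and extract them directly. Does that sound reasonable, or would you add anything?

Spiking and loading straight onto HLB is the usual first choice, and it is right here. Whole plasma benefits from proteinase K digestion before precipitation because its proteins can pull bound analytes into the pellet. Your samples have passed through a 10 kDa membrane, which already held back albumin and the binding globulins, so an enzyme would have nothing to release. Add your standards, load the conditioned plate, rinse with water followed by 5% acetonitrile, and elute in acetonitrile. Run your normal calibrators, blanks and recovery controls alongside.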